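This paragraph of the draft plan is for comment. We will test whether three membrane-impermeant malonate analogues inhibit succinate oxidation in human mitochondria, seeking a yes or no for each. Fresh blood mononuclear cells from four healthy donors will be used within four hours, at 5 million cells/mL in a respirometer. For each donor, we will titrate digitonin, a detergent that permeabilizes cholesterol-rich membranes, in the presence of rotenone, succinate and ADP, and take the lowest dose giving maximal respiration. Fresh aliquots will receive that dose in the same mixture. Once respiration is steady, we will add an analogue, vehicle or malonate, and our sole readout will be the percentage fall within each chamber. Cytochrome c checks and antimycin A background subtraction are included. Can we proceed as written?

The first thing I want to know is whether these compounds can reach the mitochondria, since an intact plasma membrane would give a false no. Digitonin addresses that, and the titration is a fitting test because succinate itself enters intact cells poorly. Maximal respiration with rotenone and ADP shows that a small charged molecule is getting in. The dose is set for each donor and reused under the same conditions, so it should transfer to the fresh aliquots.

Might the detergent damage the mitochondria and mimic inhibition? Their membranes contain little cholesterol, the lowest effective dose is used, and cytochrome c checks the outer membrane. Any gradual rundown will also appear with vehicle. I can drop that concern.

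The inner membrane deserves more thought. I know that succinate dehydrogenase faces the matrix and that malonate enters through the dicarboxylate carrier. An analogue might fail to use that carrier, or might block succinate uptake without touching the enzyme. This would matter for a claim about enzyme binding, but the question is whether succinate oxidation in mitochondria is inhibited. An excluded compound is a true no to that question, and a transport blocker is a true yes.

Competition with succinate could hide a very weak inhibitor. However, malonate faces the same competition and shows whether the mixture allows this kind of inhibition to be seen. A negative applies to the concentrations tested, as in any screen, and nobody is proposing to measure potency.

Is a percentage fall enough on its own? Donors will differ in cell composition, platelet carryover and absolute rate, but each chamber serves as its own baseline. Five million cells per millilitre is a workable density for a sensitive respirometer, and antimycin A subtraction removes oxygen consumption outside the respiratory chain. Rotenone also limits the formation of oxaloacetate, which could otherwise inhibit the enzyme during the run.

None of these objections undermines the stated aim, and I am confident that four donors can reveal a clear inhibitory effect. We can proceed as written.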